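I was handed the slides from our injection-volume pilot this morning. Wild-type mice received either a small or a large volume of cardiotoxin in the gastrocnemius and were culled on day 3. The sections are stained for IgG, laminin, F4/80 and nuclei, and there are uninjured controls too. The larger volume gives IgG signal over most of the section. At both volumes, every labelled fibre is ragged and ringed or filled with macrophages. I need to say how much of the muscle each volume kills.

Could that much signal include living fibres? It would be a concern if normal-sized, normally shaped fibres with peripheral nuclei were taking up IgG away from any infiltrate, as can happen when autophagy is reduced. Those might merely be leaky, and I would need a later time point. But all my labelled fibres are misshapen and beset by macrophages, so this is simply a large lesion.

I'll do the ordinary count on coded slides, threshold against the uninjured controls, and report 100 × IgG-positive fibres / total fibres as each mouse's percentage necrosis.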